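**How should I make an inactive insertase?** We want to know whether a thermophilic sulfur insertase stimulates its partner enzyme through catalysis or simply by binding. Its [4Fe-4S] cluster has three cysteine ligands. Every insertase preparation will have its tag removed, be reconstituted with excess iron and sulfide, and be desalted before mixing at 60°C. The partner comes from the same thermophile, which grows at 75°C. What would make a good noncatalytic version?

**Best answer:** Heat damage to the partner might seem the main risk, but you are well below its native temperature.

Your inference needs a modified component to do nothing at all, and modest modifications often leave plenty behind. Speech software set to cancel a speaker's vowel variation can still send much of it to the headphones, probably through tracking errors. Unchanged speech corrections then seem independent of hearing.

Your tempting zero setting is one cysteine-to-alanine change. After reconstitution, that variant can retain around two-thirds of its activity with almost normal absorbance, probably because the excess reagents fill its weakened site. It could stimulate the partner catalytically while you credited binding.

Make the triple substitution your candidate, with singles and doubles to check for stepwise loss. Compare A410/A280 with wild type straight after purification, when single-variant defects show best, and again after identical reconstitution. Assay equal protein amounts, then test the triple at the highest concentration you will use. Take it into the mixing experiment once you know that it is folded, binds the partner and gives only background product.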